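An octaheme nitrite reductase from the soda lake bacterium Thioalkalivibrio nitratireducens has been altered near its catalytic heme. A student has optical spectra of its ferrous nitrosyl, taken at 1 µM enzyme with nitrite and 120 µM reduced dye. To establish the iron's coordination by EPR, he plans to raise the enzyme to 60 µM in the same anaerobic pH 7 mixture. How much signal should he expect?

The reductant has dropped from 120 equivalents to two, so turnover can now exhaust it.

Integrated EPR intensity is proportional to the occupied fraction θ. In a simplified model, sites fill from nitrite with rate constant kf, lose NO with koff, and recapture it with kon[NO]. Balancing gain and loss gives

θ = (kf + kon[NO]) / (kf + kon[NO] + koff).

Abundant dye keeps kf high. As dye disappears, kf collapses, and a leaky nitrosyl may reach only half occupancy or less. Making kon[NO] much greater than koff restores θ toward one. He should therefore reduce for 30 minutes with 2 mM nitrite, then supply NO by adding 1.8 mM DEANO from an anaerobic stock at pH 11 or above.

Reaching that limit takes time, since a slow phase advances as 1 − 2^(−t/t½). If t½ is 30 minutes, seven eighths completion takes 90 minutes. Such slowness probably reflects proximal ligand loss pulling an unfavorable reduction forward. He should leave the tube capped for another hour before freezing.

For this enzyme the outcome is a prediction, which spin counts before and after donor addition will test.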